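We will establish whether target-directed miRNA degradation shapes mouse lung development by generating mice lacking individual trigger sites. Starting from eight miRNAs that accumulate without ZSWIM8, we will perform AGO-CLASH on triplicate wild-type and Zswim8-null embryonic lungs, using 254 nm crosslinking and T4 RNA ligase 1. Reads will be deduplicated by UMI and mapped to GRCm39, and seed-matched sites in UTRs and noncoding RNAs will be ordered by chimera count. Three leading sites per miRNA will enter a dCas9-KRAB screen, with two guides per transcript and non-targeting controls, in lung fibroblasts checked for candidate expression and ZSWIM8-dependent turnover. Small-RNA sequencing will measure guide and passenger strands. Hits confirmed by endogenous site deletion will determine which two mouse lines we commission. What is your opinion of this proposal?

The mouse lines can only be as good as the shortlist, so I am tracing how a real trigger would reach it. AGO-CLASH was built to catalogue ordinary miRNA targeting, where chimera counts loosely reflect transcript abundance, occupancy and ligation efficiency. Ranking by count assumes that the important interactions are the frequently captured ones.

Triggers need not behave that way. They typically combine a seed match with extensive pairing to the miRNA's 3′ end, producing an Argonaute conformation that ZSWIM8 recognises. The complex is then destroyed, and the trigger can act again. A scarce transcript can therefore remove much of a miRNA while yielding few wild-type chimeras. The null lungs should preserve these complexes, but the accumulated miRNA will also occupy its many ordinary sites. Those on abundant transcripts could easily fill all three places, and nothing downstream can recover an excluded trigger. Findings on whether triggers really rank poorly by chimera count are mixed across labs, however.

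I am less troubled by the screen itself. Silencing a whole transcript with dCas9-KRAB could change a miRNA indirectly, but passenger-strand measurements help distinguish production from turnover, and endogenous deletion tests the site directly. Fibroblasts could lack the relevant machinery or transcripts, but both are being checked. Epithelial triggers and those in coding regions may be missed, which limits coverage without undermining confirmed hits. Redundant triggers could weaken individual effects, although sites with large effects alone are the ones best suited to single-site mouse lines.

I am fairly confident that the main risk is an empty or misleadingly sparse screen caused by ranking on chimera count. I would proceed after changing that one step, prioritising sites by extensive predicted 3′ pairing together with enrichment in null over wild-type lungs, normalised to each miRNA's total chimeras. Raw counts should serve only as a minimum evidence threshold, and the known Cyrano site for miR-7, if captured, would show whether the ranking behaves sensibly. This uses data you already intend to collect and leaves the validation sequence intact.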